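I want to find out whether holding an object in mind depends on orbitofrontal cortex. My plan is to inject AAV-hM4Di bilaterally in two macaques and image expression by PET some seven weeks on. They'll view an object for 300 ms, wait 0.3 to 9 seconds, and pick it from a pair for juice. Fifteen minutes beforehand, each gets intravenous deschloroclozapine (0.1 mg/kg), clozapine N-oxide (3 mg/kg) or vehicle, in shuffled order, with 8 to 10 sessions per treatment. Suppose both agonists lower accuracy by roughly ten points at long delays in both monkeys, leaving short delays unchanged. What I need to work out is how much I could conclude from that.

The first consideration is whether the drugs could impair performance without acting on hM4Di. Clozapine N-oxide converts partly to clozapine, which can sedate, and the two agonists are chemical relatives, so their agreement is not wholly independent evidence. However, deschloroclozapine at 0.1 mg/kg is a standard macaque dose that engages hM4Di well with little occupancy of native receptors. An off-target account would require both drugs, despite very different potency and metabolism, to produce similar delay-dependent deficits in both animals. That is much less likely than their shared action at a receptor whose expression PET has verified. Agonist sessions before transduction would close the remaining gap cheaply.

The second consideration is that orbitofrontal silencing might reduce willingness to work for delayed juice. Nine seconds is long enough for disengagement to matter, but a ten-point loss on a two-choice task would require guessing on roughly a fifth or more of the long-delay trials. A motivational change that large should usually show up as more aborted trials, slower responses or fewer trials completed, all of which can be read from the same sessions. Preserved short-delay accuracy already argues against a gross failure to see the object, apply the rule or make the response, although easy trials could conceal a subtle weakening of encoding.

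With engagement broadly unchanged, the result would support the intended conclusion: in these two monkeys, normal activity in the transduced orbitofrontal region contributes causally to remembering an object over several seconds. The partial deficit fits either incomplete silencing or support from other regions. Because the drugs act throughout the trial, it would not establish that orbitofrontal cortex itself stores the object, or that it acts only during the delay, but neither claim is needed to show that this memory partly depends on it.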